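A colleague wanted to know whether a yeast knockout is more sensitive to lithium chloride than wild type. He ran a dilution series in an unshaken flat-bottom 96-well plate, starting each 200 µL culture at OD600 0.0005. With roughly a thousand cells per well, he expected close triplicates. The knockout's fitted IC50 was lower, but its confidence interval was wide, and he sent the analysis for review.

Repeat the plate with about twenty times as many cells, so that they settle into an unbroken lawn. The expected 3% counting error describes only how many founders arrive. At this dilution they grow as discrete colonies, and the OD depends on which ones fall under the beam. Refitting cannot remove that.

An OD600 of 0.01 is a guide, so confirm it against neighboring densities in quadruplicate, accepting the lowest with matching curves and even floors. For that final density, mix 100 µL of log-phase cells at a spectrophotometer OD600 of 0.02 with 100 µL of double-strength salt, using three to six gentle strokes. Cover ten twofold dilutions from twice the agar concentration, keep shaking off, and inspect treated wells for colonies the following day.

Use the readings from when untreated wild type leaves exponential growth, usually 16–20 hours in, scaled to each strain's salt-free control. Obtain the IC50 from y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), with x as log10 concentration and H as the slope.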